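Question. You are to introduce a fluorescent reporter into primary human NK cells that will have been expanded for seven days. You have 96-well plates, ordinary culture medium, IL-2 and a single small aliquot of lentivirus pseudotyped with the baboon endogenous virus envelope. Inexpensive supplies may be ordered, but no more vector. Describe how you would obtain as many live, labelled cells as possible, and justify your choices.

Model answer. With a fixed supply of particles, yield depends on how productively they meet their targets. Such meetings are usually left to happen in whatever liquid is at hand, yet a recipe developed to nourish cells need not have the physical properties that favour attachment.

In this case the envelope is well matched, since NK cells carry plenty of its receptors. The medium is the weak point. Its viscosity is about 0.8 centipoise (cP), and the optimum, which has to be known from experiment, is near 3 cP. A thicker liquid may keep vector and receptor together for longer, although that is unproven. Using the medium as supplied would forfeit most of the attainable cells.

I would therefore thicken it with methylcellulose, expecting five to eight times the transduction and no detectable toxicity. From a 3% stock of roughly 56 kDa polymer, I would time 0.1–0.8% dilutions through a capillary viscometer at 37°C. Viscosity in cP is approximately 0.69 × sample time / water time, and interpolating its logarithm gives the concentration needed. Overshooting reduces the benefit.

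Each well would receive 100,000 cells, vector and 100 U/mL IL-2 in 200 µL at a final 3 cP. I would omit commercial enhancers, which contribute nothing further, and wash with warm medium after 24 hours.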